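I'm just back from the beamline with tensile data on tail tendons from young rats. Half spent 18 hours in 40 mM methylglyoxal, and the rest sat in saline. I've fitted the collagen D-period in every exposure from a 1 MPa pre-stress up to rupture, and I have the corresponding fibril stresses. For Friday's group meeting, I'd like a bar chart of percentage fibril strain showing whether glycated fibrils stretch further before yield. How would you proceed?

Make your first chart the period at pre-stress, D₀, by group. Methylglyoxal can shrink it by 1–2 nm, approaching a normal fibril's full extension to yield, so a taller strain bar might only mean a shorter start.

If your shift is negligible on that scale, use strain. Otherwise, plot stress against absolute D, then compare D at consistently defined yield and the maximum smoothed slope in MPa/nm. Show percentages underneath. Say that glycated fibrils reach a longer period only if the confidence interval for the yield-period difference supports it.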